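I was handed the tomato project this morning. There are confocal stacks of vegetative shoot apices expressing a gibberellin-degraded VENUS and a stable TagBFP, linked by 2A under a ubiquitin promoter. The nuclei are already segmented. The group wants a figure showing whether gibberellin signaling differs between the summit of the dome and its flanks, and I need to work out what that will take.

Making two proteins in equal amounts does not guarantee an even fluorescence ratio. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP reads low at the center without any degron, which can pass for stem-cell signaling. That evidence doesn't cover tomato or our promoter, so I can neither borrow its correction nor assume we are flat.

What I need most, then, is our construct in nondegradable form. I'll request both insensitive-degron and degron-free lines in case one is silenced, check their expression, and image them alongside fresh sensor plants.

Working in one layer, I'll scale each control's VENUS/TagBFP values to its flank median and average the aligned apices into a baseline. Dividing the sensor map by this seems reasonable, though it is unvalidated and assumes a shared multiplicative bias.

For the claim itself, I'll take raw summit/flank ratios per plant, divide the sensor mean by the control mean, and bootstrap both sets of plants. Higher summit signaling needs a quotient clearly under one. Gibberellin should also lower only the sensor's ratio. Until then, my legend will say "fluorescence ratio."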